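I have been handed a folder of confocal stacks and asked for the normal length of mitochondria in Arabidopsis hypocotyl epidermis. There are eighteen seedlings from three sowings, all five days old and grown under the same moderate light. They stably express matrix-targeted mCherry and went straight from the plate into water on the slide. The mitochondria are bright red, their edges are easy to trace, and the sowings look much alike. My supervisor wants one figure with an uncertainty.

Before calling any length normal, I need to know where the red signal comes from. MitoTracker Red can make Arabidopsis mitochondria look larger and more elongated than fluorescent protein markers do. Had these seedlings been soaked in it, agreement between sowings would not reassure me, because all three would share the bias. I would need unstained reporter plants for the baseline.

But that is what I already have. The signal comes from mCherry made by the plants, and they were mounted directly in water. There is no staining effect to test, so I can measure the stacks as they are.

I will check the pixel calibration, select epidermal cells from the same part of each hypocotyl, and segment every stack with identical settings. Then I will take each seedling's median length and average the eighteen medians. The 95% confidence interval will come from variation among seedlings, allowing for sowing, since mitochondria within a plant are not independent replicates. I will report the result as our baseline, stating the marker, cell layer and light conditions.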